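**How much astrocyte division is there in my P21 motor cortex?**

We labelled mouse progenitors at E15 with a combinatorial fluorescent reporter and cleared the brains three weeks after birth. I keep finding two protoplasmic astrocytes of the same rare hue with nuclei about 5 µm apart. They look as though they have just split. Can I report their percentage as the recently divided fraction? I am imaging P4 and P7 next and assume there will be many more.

That percentage would greatly overstate recent division. Expect around 20% of labelled astrocytes in doublets at P21, and about the same in your younger brains. Early on, pairs form quickly and disperse quickly. Later, few form, but sisters move so little that some apparently stay side by side. The proportion barely changes while proliferation collapses.

To find recent divisions, give EdU before fixation, or use Ki67 for cells currently cycling. Both should be scarce in P21 astrocytes.

Your count is still useful as a measure of arrangement. Take rare-colour sisters closer than your mean nuclear diameter in 3D, typically 6 µm, and report 100 × cells in doublets / labelled astrocytes scored for each animal.

The stalling explanation comes from limited fixed material without live tracking, but you can test it in your next litters. Collect at P4 and P7, either 24 or 48 hours after EdU. Positive sisters should lie farther apart after the longer wait, yet markedly closer at P7. They should also concentrate in upper layers, whereas doublets occur throughout the cortex.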